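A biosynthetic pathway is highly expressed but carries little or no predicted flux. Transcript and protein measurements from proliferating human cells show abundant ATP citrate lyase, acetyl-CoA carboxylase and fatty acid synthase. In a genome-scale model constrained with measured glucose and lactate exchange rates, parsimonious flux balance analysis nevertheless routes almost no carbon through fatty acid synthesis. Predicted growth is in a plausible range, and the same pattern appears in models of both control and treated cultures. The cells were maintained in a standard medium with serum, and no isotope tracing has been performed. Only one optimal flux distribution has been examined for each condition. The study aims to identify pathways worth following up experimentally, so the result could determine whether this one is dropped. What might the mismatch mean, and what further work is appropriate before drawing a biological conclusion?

Most likely the model is importing lipids instead of making them. Parsimonious FBA minimises total flux, so it prefers a short uptake route to lengthy synthesis whenever one is open, and glucose and lactate rates do little to constrain that choice. The pathway should stay on the follow-up list.

The checks worth doing, in order, are these:

1. Trace where biomass fatty acids come from. Close lipid uptakes and sinks, retaining essential fatty acids, and rerun. If synthesis appears with little change in growth, the result reflects the assumed supply. If growth stops and you use Recon3D 3.01, suspect its generic acyl groups, which have no synthesis route and are supplied by a default triglyceride sink. Pool real acyl-CoAs into Rtotal-CoA and make that interconvertible with Rtotal2-CoA and Rtotal3-CoA, which restores growth but does not validate lipid fluxes. Then scan realistic uptake limits, since serum does provide lipids.
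2. Check demand and scale. Biomass must contain realistic amounts of membrane lipid. Compare synthesis with that requirement, because even a sufficient flux looks tiny beside glycolysis.
3. Maximise flux through the pathway. If it is blocked, inspect citrate export, cytosolic NADPH supply and reactions lost during extraction. Also check whether parallel lumped or stepwise reactions carry the flux.
4. Run flux variability analysis at 90 to 100% of optimal growth, without the parsimony constraint. A wide range means the data do not determine the flux. Agreement between control and treated models may simply reflect shared assumptions.
5. Measure synthesis directly. Label both cultures with uniformly labelled carbon-13 glucose for about 24 to 48 hours in the usual medium, saponify the lipids and measure palmitate isotopologues by mass spectrometry. Correct for natural abundance and include extraction blanks, since palmitate contamination is common. Deuterated water is better for total synthesis regardless of carbon source.

The prediction could still be right, because enzyme abundance indicates capacity, and acetyl-CoA carboxylase can be inhibited by phosphorylation. If tracing is unavailable, compare growth with a fatty acid synthase inhibitor in normal and delipidated serum, which tests dependence rather than flux. Low labelling in both conditions, together with little inhibitor sensitivity in normal serum, would justify dropping the pathway.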